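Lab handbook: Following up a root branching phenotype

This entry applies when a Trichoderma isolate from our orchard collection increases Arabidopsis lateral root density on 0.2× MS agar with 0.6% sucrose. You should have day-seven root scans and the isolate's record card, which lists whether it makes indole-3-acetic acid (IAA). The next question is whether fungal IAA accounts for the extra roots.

1. Culture each isolate in both liquid plate medium and potato dextrose broth. This matters most, because recorded producers can stimulate branching on MS yet release no detectable IAA in it, even when fed tryptophan.
2. After 48 hours, split into fresh medium with or without 10 mM tryptophan for 48 more, to reveal precursor dependence. Carry sterile and IAA-spiked media to check background and recovery.
3. Concentrate the indoles by extracting 30 mL filtrate (pH 3) with 15 mL ethyl acetate in darkness, drying, and redissolving in 50 µL.
4. Run 5 µL beside standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat (90°C, seven minutes).
5. Require matching position, matching colour and strengthening with tryptophan, since other metabolites travel with IAA.
6. Treat DR5::GUS seedlings with extract, solvent or IAA for 24 hours and stain, since spots cannot show auxin activity.
7. Record broth-only positives as "production on plates unsupported". Trace or root-induced IAA could escape these tests.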